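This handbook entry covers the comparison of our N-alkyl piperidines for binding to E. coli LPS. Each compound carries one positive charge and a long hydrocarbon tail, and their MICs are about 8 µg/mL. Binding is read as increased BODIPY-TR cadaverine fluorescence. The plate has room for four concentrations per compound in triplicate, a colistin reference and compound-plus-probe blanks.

1. Dose at 1, 2, 4 and 8 µg/mL. Displacement can be substantial at a quarter of the MIC, whereas fluorescence can fall from about twice the MIC, even below the critical micelle concentration.
2. Check one compound up to 32 µg/mL with LPS present, because this window is provisional. The likely cause of the fall is quenching in mixed compound–LPS micelles, which your blanks cannot reveal.
3. Rank at equal molarity where the curves rise. Report declining points but leave them out of fits, since they can understate binding.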